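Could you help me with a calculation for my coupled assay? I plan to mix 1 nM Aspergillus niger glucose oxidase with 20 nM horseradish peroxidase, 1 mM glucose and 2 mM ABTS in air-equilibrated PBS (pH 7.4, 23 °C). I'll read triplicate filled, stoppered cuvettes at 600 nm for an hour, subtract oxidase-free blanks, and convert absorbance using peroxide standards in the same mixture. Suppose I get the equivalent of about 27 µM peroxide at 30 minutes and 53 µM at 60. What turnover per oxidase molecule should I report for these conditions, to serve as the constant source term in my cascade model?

I'll start with the arithmetic. Making 27 µM in 1,800 seconds is 15.0 nM/s, and 53 µM in 3,600 seconds is 14.7 nM/s. Before dividing by the enzyme concentration, I want to check that this represents a steady source.

The usual coupled assay was built for short readings in aerated solution, and it silently relies on oxygen staying plentiful. A stoppered cuvette has a fixed supply, roughly 250 µM, and one oxygen is used per peroxide, so about a fifth will be gone after an hour. That would matter if flavin reoxidation limited turnover. However, 1 mM glucose is far below the Km of a few tens of millimolar, so the enzyme spends most of its time waiting for sugar. I estimate reoxidation at roughly a couple of hundred per second, over ten times the turnover, so this oxygen loss should cost only about 2%. Glucose falls by 5%, costing a few percent more. Your half-hour increments of 27 and 26 µM fit that slight slowing.

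The method also relies on peroxide being captured promptly and the colour persisting, and it is often run at a lower pH, where peroxidase works faster on ABTS and the radical is more stable. Could pH 7.4 hide some product? A twentyfold excess of peroxidase with 2 mM ABTS should keep up with 15 nM/s, and your matched standards account for the colour yield. Substantial fading, or reduction of the radical by the oxidase, would bend the trace as colour accumulated, and yours is almost straight.

I would report about 15 s⁻¹ per oxidase molecule, or about 7.5 s⁻¹ per flavin site if your 1 nM counts dimers. A constant source of 15 nM/s (0.9 µM/min) is good to within several percent over this hour. Label it as the apparent turnover at 1 mM glucose in air-equilibrated PBS, pH 7.4 and 23 °C, since the saturating kcat is much higher.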